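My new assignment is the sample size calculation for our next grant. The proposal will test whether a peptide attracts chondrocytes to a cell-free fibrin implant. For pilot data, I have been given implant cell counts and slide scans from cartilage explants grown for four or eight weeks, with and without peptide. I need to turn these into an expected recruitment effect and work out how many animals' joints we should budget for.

The usual first move is to feed the difference in counts into a power calculator. But cultured cartilage erodes and apparently leaks cells, so I might be sizing a study of tissue decay. If the peptide protects matrix, the difference could even reverse.

I'll first rate surface loss from 0 (none) to 3 (complete) on each anonymized scan. I'll then estimate the effect both raw and at comparable erosion and week, treating both as provisional. If ratings scarcely overlap, this pilot can't isolate attraction. Others report conflicting results, so I must examine the relationship animal by animal.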